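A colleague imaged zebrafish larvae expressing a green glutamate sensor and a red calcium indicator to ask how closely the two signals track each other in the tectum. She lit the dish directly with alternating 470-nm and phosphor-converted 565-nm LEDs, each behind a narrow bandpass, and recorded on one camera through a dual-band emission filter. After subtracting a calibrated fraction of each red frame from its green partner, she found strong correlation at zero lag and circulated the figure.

Her analysis assumes that the red frames are clean. That LED also emits near 425 nm, where its bandpass may no longer block. Violet light excites the glutamate sensor, and the dual-band filter passes the resulting green fluorescence, which can inflate the correlation and bias her subtraction.

She should add a 450-nm longpass to the 565-nm excitation path, then image a green-only larva with and without it, since the leak's size is uncertain. If the 565-nm frames dim beyond ordinary transmission loss, she should record again with the longpass before unmixing or interpreting anything.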